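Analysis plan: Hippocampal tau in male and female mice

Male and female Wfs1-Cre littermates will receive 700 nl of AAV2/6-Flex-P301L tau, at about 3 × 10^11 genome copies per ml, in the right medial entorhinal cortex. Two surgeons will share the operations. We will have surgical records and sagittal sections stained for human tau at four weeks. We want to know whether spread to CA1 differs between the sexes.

Sexes will be compared within placement class, because the driver alone does not fix tau's destination and unequal depths could mimic a sex effect.

Both surgeons will target AP −4.85, ML +3.45 and DV −3.3 mm for CA1-selective spread. At DV −3.7 mm, we would expect dentate spread with weaker CA1 labeling. Because supporting evidence is limited, we will first trace axons from both depths using a Cre-dependent reporter with Wfs1 and reelin co-staining.

A scorer blind to sex and hippocampal signal will classify each injection by its center and ventral extent. Dorsal and ventral placements will never be pooled.

In serial sections about 0.9 to 3.2 mm lateral, we will count somata with at least twice the tau signal of negative neurons in the same image, then divide by subfield area. Each animal's CA1 density minus dentate density should be positive dorsally and, more tentatively, negative ventrally.

To assess transfer, we will check for entorhinal confinement in additional mice at one week and test CA1 for transgene RNA by in situ hybridization.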